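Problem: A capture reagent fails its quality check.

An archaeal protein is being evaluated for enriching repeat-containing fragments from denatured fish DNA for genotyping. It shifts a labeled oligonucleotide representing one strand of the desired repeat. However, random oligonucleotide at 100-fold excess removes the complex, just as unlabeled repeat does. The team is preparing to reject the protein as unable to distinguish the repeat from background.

**Possible cause:** A selective reagent can fail this check. Competition depends on amount as well as affinity, so at this excess, expect even a tenfold poorer ligand to displace most of the probe. The protein may also favor the opposite strand, which denatured samples contain but the check omitted.

**Action:** Postpone rejection and measure binding to both individual strands, the duplex, and scrambles with the same length and base composition. Include different repeat counts at one total length, because isolated copies can be missed.

Using surface plasmon resonance with equally and sparsely loaded DNAs, start with a blank and 50 to 800 nM protein in doublings. Adjust to cover each dissociation constant (Kd), then fit equilibrium signal to R = Rmax × P/(Kd + P), with P as protein concentration. Exclude binding by any tag.

**Decision:** Divide each scramble's apparent Kd by that of its repeat counterpart. Ratios near one throughout support rejection. A large ratio for either strand justifies trying capture. Evidence is too sparse to say how many rejected proteins would pass, and assay conditions may matter, so confirm by gel shift in your capture buffer with the best ligand, subsaturating protein and stepped competitor amounts.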